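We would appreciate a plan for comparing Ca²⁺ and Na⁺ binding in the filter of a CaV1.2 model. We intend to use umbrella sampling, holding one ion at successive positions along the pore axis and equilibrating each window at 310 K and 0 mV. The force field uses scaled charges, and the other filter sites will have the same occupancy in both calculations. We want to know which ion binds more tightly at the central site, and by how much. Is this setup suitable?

Go ahead with the umbrella sampling as designed. The familiar trouble with calcium and sodium comparisons arises when a mixture is driven through the pore with a strong field to collect more crossings. A CaV1 model that favors calcium by tens to one at 100 mV then loses that preference by 200 mV. Your windows are equilibrated at 0 mV, so there is no driving field to distort the comparison and no need for a second voltage.

1. Define the coordinate as the ion's axial distance from the center of the filter. Extend it into bulk solution, which will provide the reference for each ion.

2. Place windows about 0.05 to 0.1 nm apart, and apply the same cylindrical restraint to both ions so that they explore a defined volume outside the pore. Maintain the occupancy you have chosen for the other sites.

3. Equilibrate each window before collecting data. Allow extra time for calcium, whose contacts with carboxylate groups can rearrange slowly.

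4. Check that neighboring position histograms overlap, and add windows wherever there are gaps. Combine them with WHAM or MBAR to obtain each free-energy profile, W(z), setting the bulk plateau to zero.

5. Test convergence by comparing successive blocks of data and independent starting configurations. Estimate uncertainties from those replicas or with a block bootstrap.

6. Integrate exp(−W/RT) over the central site for each ion, using the same site boundaries. With identical lateral restraints that do not confine the bound ion, the ratio of these integrals gives the ratio of binding constants. Then calculate ΔΔG = −RT ln(K_Ca/K_Na), where a negative value means that calcium binds more tightly.

Report this difference, with its uncertainty, as the equilibrium binding preference at the specified occupancy. Set up both series of windows at 0 mV and spend your allocation on converging them.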